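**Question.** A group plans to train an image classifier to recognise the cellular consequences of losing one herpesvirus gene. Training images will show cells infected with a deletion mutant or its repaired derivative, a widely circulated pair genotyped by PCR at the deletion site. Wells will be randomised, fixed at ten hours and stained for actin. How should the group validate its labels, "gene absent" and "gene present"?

**Model answer.** The design accepts a familiar stock as normal in respects that nobody has examined. Wide use does not prevent a lineage from carrying defects, and these enter every comparison made with it. A wild Neurospora strain commonly used for mapping, for example, largely lacks the fungus's usual ability to mutate duplicated DNA, probably through one defective gene. Treating it as typical drags down the estimated rate.

Here the repaired virus defines normality. A classifier can exploit any consistent difference between the infections, including one caused by an unrelated mutation. It could score superbly on withheld images from the same stocks while recognising nothing about the gene.

Validation must therefore establish that the viruses share a background. Correct target alleles can coexist with a dozen or more protein-altering differences elsewhere, even in pairs from a respected source. Before imaging, the group should sequence both working stocks genome-wide, align the reads to a common reference, and compare substitutions, indels, large deletions and foreign segments. The labels are justified if the intended deletion is the only difference and spares adjacent genes. Failing that, the group should test whether independent mutants show the learned appearance while several strains with the locus intact do not.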